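A sensor developer would naturally assume that a DNA strand giving no signal doesn't bind its target. But a strand can bind silently at one temperature and respond clearly at another, probably because its unbound shape changes. Strands differ in where this happens, so any one test setting may exclude good candidates.

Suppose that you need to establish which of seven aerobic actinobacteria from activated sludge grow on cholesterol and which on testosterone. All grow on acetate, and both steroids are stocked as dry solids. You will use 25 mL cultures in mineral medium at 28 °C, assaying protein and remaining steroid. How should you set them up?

Your fourteen pairings, like the strands, may each work under different conditions. Steroid delivery is the counterpart of temperature, and choosing just one form risks recording degraders as inactive. Unlike temperature, however, carriers form no scale to bracket, so each must be tried.

The solubilizer required depends on the strain and steroid together, by an unknown mechanism. Don't infer it from water solubility or from growth on the other steroid, and don't treat the carriers as equivalent.

1. Find carrier levels that each strain tolerates on acetate.
2. Test each pair at 0.5–1 mM steroid with no carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol.
3. Include steroid-free and uninoculated controls for each condition, and extract whole cultures.
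4. Score a positive when any condition reproducibly gives net growth and steroid removal. If all three fail, report growth as not detected under those conditions.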